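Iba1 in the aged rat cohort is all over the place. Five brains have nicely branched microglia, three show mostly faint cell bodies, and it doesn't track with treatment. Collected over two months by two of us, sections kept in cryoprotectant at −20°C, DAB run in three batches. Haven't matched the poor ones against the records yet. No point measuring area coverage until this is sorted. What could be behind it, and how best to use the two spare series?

My best bet is uneven fixation. Poor perfusion loses fine processes, while prolonged post-fixation can mask Iba1. Next is a weak DAB batch, then storage trouble such as thin cryoprotectant that froze. Aging can shorten processes, but rarely makes cell bodies faint.

Before using any tissue, match all eight brains to collector, perfusion notes, post-fixation time, storage and DAB batch. Check the slides too: red cells in vessels suggest poor perfusion, and holes suggest ice damage. A good brain in the same run as a poor one largely clears that batch.

Take a few matched sections from the first spare series for the three poor brains and two good ones. Wash out the cryoprotectant thoroughly and stain them together with fresh peroxide and DAB, with and without retrieval (10 mM citrate, pH 6, 80°C, 30 minutes). Use 0.3% Triton and primary for 48 hours at 4°C, and include a no-primary control.

Recovery without retrieval implicates the original run, whereas recovery only with it indicates masking. If neither works, try Tris-EDTA at pH 9 or another Iba1 antibody.

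Save the second series for all eight brains in one run, with identical DAB timing. If the three stay poor, exclude them from area coverage on criteria applied blind to treatment, and count somata only if they are reliably detectable.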